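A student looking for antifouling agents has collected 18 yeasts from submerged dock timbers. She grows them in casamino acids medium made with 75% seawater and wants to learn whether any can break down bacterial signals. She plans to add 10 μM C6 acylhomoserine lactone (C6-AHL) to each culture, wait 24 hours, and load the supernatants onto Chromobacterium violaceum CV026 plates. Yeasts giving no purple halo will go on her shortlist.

Question 1. Why might all 18 yeasts make the shortlist?

Answer. This seawater medium can eliminate the CV026 response by itself, whatever the yeasts do.

Question 2. What should she change?

Answer. She should grow them as before, pellet them, and replace all the medium with an equal volume of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. After overnight shaking at 30°C, she can test the supernatants.

Question 3. What must she see before shortlisting anything?

Answer. AHL shaken alongside in PBS without yeast must still produce a strong purple halo.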